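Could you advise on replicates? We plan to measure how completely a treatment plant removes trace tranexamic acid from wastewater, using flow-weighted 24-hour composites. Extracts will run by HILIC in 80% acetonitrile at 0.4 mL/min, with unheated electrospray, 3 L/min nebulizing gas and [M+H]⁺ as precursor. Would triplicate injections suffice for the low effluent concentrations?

Hourly swings in discharge would be most people's concern, but your composites average those out. I would look at your reliance on an activating step to give only the intended product. Such steps can modify more than you bargained for, and they do so in every replicate. Crystallographers who use a kinase to phosphorylate a fused peptide can find its linker bound in the peptide's place, probably because that was phosphorylated too.

Your source likewise adds more than intended, attaching acetonitrile along with the proton. At high gas and LC flows, this adduct can take nearly all the signal, and [M+H]⁺ can disappear. Three nondetects might then pass for complete removal.

So settle the precursor first. Scan a spiked effluent extract through the column, then repeat at 0.1 mL/min and 1.5 L/min with strong drying. The adduct may well remain dominant, in which case use 199.3 → 95.1 with a labelled standard's adduct. It can improve the plasma limit roughly sixfold, but wastewater needs its own check. Measure accuracy and scatter at your lowest required concentration, and choose the number of replicates from those.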